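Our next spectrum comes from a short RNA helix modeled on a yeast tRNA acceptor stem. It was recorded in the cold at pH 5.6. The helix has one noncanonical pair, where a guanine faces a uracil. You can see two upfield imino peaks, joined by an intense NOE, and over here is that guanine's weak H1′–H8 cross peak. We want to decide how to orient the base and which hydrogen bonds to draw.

Can we take that weak peak at face value? If the partner were another guanine, I would hesitate. Two guanines can alternate between syn–anti and anti–syn, smearing out the strong syn NOE and showing two iminos when only one is bonded. But our partner is uracil, so that exchange of roles does not apply. This is the familiar wobble pair, whose closely spaced iminos explain the intense cross peak. Go ahead and make both bases anti. Bond the guanine imino to uracil O2, bond the uracil imino to guanine O6, and refine normally.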